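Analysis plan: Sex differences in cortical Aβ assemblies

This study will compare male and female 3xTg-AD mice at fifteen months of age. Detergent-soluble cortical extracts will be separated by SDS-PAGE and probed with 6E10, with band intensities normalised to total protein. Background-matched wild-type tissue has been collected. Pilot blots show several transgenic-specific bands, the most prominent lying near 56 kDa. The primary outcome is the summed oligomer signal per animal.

Controls. Each gel will include cortex from tau-only rTg4510 mice, matched for age, sex and extraction. Mutant human tau mice lacking human APP can yield a 6E10 band near 55 kDa, so absence from wild-type does not establish Aβ identity. Because this evidence is limited to one other line and tau cross-reaction is unconfirmed, we will test it directly. APP-only tissue, wild-type tissue and synthetic Aβ will also be loaded. Duplicates will be probed with secondary alone and for total human tau.

Decision rules. A blank tau-only lane will be accepted only if its tau content matches or exceeds that of the samples. If it shows a primary-dependent band that is absent from wild-type and comigrates with tau, the corresponding experimental band will be excluded from the primary outcome and reported separately until identified. Control signal will not be subtracted, because the lines express different amounts of tau.

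Identification. We will compare tau immunodepletion with mock depletion and attempt recovery with Aβ40 and Aβ42 end-specific antibodies. Remaining bands will be distinguished from APP fragments, including C99, before summation.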